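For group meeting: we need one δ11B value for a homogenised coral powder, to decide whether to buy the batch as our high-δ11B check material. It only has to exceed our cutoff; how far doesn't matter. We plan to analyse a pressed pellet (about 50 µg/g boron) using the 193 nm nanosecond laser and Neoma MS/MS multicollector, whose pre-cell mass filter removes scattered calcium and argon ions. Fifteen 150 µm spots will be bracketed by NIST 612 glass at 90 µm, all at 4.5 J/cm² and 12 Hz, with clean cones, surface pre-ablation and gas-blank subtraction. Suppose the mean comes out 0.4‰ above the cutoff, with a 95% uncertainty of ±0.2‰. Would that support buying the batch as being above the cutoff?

The lower end of the proposed interval clears the cutoff by only 0.2‰, so an unrecognised upward bias of that size would undo the conclusion. Although only a pass or fail is needed, the result must still be accurate at that level.

At the pellet, pre-ablation deals with surface contamination, and fifteen spots on homogenised powder should capture the remaining heterogeneity in their scatter. Clean cones and gas-blank subtraction address background boron.

Ablation is less well covered. Pressed carbonate and silicate glass respond differently to a nanosecond laser, producing different particle sizes and amounts of aerosol, and boron can fractionate during their formation, transport and vaporisation. Matching fluence and repetition rate does not make those processes equal, particularly with different crater shapes.

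The aerosol then enters the plasma. A 150 µm spot has about 2.8 times the area of a 90 µm spot, so the coral is likely to deliver a substantially larger, calcium-rich load. That can alter plasma conditions and the relative transmission of the two isotopes through the interface. Boron's instrumental mass bias is typically many tens of per mil or more, so a difference of just 1% in that bias could exceed the whole margin. Bracketing corrects drift, but assumes that glass and coral experience the same bias.

The pre-cell filter removes scattered calcium and argon ions, which disposes of an important baseline error. However, it sits downstream of the laser, plasma and cones, and cannot reverse fractionation that has already happened there. Such an offset would be shared by all fifteen spots and would not appear in their scatter. Its size and direction are unmeasured, and nothing in the plan would reveal them.

The result would therefore not yet justify buying the batch as above the cutoff. I would run the coral interleaved with a carbonate reference of well-established solution δ11B and similar boron content, pressed the same way and ablated at the same 150 µm settings. Normalise to that reference, include its uncertainty, and buy only if the corrected lower bound still clears the cutoff.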